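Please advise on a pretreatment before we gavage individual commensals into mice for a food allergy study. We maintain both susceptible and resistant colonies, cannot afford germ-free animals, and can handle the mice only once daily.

I would use a short antibiotic course in the drinking water, which needs no extra handling. For broad depletion, give ampicillin 1 g/L, neomycin 1 g/L and vancomycin 0.5 g/L for seven days, starting around weaning, and replace the bottles every two to three days. Leave out metronidazole, since its taste discourages drinking. Weigh daily and agree on intervention limits with your vet.

Switch to plain water for 48 hours and move the mice to autoclaved cages to limit reseeding. Then gavage about 10^8 to 10^9 CFU in up to 10 mL/kg daily for three to five days, continuing twice weekly through sensitization. Check engraftment by fecal qPCR against a baseline sample before sensitizing.

Start with the susceptible colony as recipients when testing for protection. Include an antibiotic plus vehicle group, because depletion itself can increase sensitization, and an untreated group. Feces from your resistant colony make a useful positive control and show whether protection is transferable. Spread litters across treatments, with at least three cages each.

Even where feces work, single isolates may fail for lack of partners. So also pilot a narrower drug (vancomycin 0.25 g/L for two weeks) in whichever colony has the transferable trait, where partners may survive. This is unproven for allergy, but if the trait stays abolished through challenge, add isolates back to such mice, with untreated and antibiotic-only controls from that colony.

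If the mice drink poorly, gavage the antibiotics once daily for seven to ten days, which also lets you include metronidazole. If antibiotics distort your allergy model, try polyethylene glycol lavage or repeated dosing of pups before weaning, accepting less predictable engraftment.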